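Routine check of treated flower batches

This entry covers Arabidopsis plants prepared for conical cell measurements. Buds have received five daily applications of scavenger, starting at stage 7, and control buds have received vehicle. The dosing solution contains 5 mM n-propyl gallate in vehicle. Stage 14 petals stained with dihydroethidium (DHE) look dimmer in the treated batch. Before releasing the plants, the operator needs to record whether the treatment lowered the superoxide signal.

1. Read the dosing record. Repeated potassium iodide, given to remove H2O2, can raise superoxide in petals and calls for staining both species. Reports of that effect are mixed, so check it in any iodide batch. This batch received only propyl gallate, and the question concerns its direct target, so the ordinary DHE comparison is sufficient.
2. Stain treated and control petals together in 40 µM DHE in 50 mM phosphate buffer, pH 7.4, for 30 minutes. Matched handling keeps dye loading comparable.
3. Excite at 514 nm and collect 520–600 nm. Choose the gain on the controls as usual, because they are the brighter group, and hold it constant.
4. Image the middle of the adaxial blade at stage 14, because the signal varies with position and age.
5. Subtract background and divide the treated mean by the control mean. DHE is imperfectly specific and provides only a relative reading.
6. If the ratio is consistently below one across plants, record a reduced superoxide signal and release the batch. This is the scavenger's expected action.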